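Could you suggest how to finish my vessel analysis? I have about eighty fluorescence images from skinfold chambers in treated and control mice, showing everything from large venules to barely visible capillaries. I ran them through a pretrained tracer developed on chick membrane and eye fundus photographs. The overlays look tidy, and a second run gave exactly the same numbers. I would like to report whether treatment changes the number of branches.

Start with those large venules. Your tracer may draw a web of small vessels inside a single thick one and put several markers on one fork. Counts can end up around ten times too high despite tidy overlays and reasonable lengths. Your rerun shows only that the program is deterministic.

First, settle whether capillaries count. Pick regions with the broadest vessels from both groups, add a fine-vessel region, and have one colleague who has not seen the overlays mark the junctions.

Next, follow each broad vessel's tracing at high zoom. Any loop, rung or second track inside the lumen is false. Tally those junctions, then duplicate markers, traced artifacts and missed branches.

Finally, divide automated by manual counts for each region and compare the ratios between groups. A stable ratio may permit a relative comparison, but a treatment that widens vessels could create an apparent branching effect.

If false junctions are frequent or uneven between groups, trace by hand, allowing about sixteen hours for eighty images. The tenfold figure is thinly supported, so rely on your own check.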